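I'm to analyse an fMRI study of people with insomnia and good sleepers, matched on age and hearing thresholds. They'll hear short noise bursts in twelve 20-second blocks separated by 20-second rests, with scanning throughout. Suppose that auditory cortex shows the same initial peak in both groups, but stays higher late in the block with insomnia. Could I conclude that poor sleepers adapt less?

Most people would ask whether one group hears the bursts better, but the thresholds are matched. What bothers me is that I'd be inferring one process from a total. A total moves when any of its components moves, so the group with more of an incidental component gets the wrong diagnosis. Mice with overly dense bones can show high blood levels of a bone-breakdown marker although each resorbing cell hardly works, probably because they have so many of those cells.

My plateau totals the positive responses to recent bursts and the undershoots left by earlier ones. The initial peak comes too soon to contain much undershoot. If insomnia goes with a weaker undershoot, less gets subtracted, and I'd announce a failure to adapt that might not exist.

So that result wouldn't be enough: accumulated undershoot can separate groups whose onsets and adaptation are the same. I'll extract the transient at 4–6 seconds, the sustained response at 12–20 and the offset at 26–30. If the insomnia group's offset may be shallower, I'll compare subgroups matched on it, supported by a regression of sustained response on group, transient and offset. I'll argue for reduced adaptation only if the gap remains where confidence intervals show comparable transients and offsets.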